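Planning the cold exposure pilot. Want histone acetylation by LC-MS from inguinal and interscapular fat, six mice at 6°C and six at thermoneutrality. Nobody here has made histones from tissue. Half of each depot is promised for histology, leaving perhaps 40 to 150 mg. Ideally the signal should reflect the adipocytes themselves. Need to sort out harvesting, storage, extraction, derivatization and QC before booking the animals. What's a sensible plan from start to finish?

I'd isolate adipocytes fresh by flotation, acid-extract their histones and use propionylation. Rehearse on spare mice first, especially at 40 mg. Digestion can shift acetylation, and lipid-depleted brown cells float poorly, so compare against snap-frozen tissue. That's your fallback, although it includes stromal nuclei. Sorting nuclei from Adipoq-Cre NuTRAP mice is better if you have them.

Harvest at one time of day, alternating groups and keeping mice at their housing temperatures. Remove the inguinal lymph node and trim white fat off the brown. Digest in 1 to 2 mg/mL collagenase with 2% BSA for 30 to 45 minutes at 37°C, filter, float and wash out the BSA.

Dounce in cold sucrose buffer with 0.1% NP-40, protease inhibitors, 10 mM butyrate and 10 mM nicotinamide. Spin at 1,000 g for ten minutes, wash in a clean tube and store pellets at minus 80°C. Extract in 0.2 M sulfuric acid for two to four hours, clear, precipitate with 33% TCA and wash with acetone. Small samples may yield only a few micrograms.

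Isolating nuclei from white adipocytes can lose much of the histone, so also rehearse Douncing inguinal floaters directly in 0.33 M sulfuric acid. Spin at 250 g for ten minutes, remove the oil and extract pellet and aqueous phase together. This may not suit tiny samples or cytoplasm-rich beige and brown cells, so compare H3 recovery and purity, then use one method for both temperatures.

Propionylate 2 to 5 µg twice at pH 8, digest overnight with trypsin at 1:20, propionylate twice more and StageTip.

Check purity by Coomassie beforehand, randomize injections, include a pooled QC and monitor incomplete propionylation. Report each acetylated form as a fraction of its peptide's total signal.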